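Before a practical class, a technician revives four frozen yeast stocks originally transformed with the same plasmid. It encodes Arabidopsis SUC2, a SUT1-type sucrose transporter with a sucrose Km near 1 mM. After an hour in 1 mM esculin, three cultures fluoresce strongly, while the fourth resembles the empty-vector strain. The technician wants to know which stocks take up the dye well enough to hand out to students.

A transporter's rate depends on substrate concentration relative to its Km, as expressed by v/Vmax = S/(Km + S). When Km lies far above the concentration S, an intact protein may produce no signal beyond background. This is why low-affinity SUT4 carriers that appear blank at 1 mM esculin deserve another test at 8 mM and pH 5.

SUC2, however, is a high-affinity carrier. Its sucrose Km is only an approximate guide for esculin, but the three bright cultures confirm that 1 mM is sufficient for this protein. The standard assay is appropriate, and so is the ordinary reading that the fourth culture shows little or no transport. The stocks can be confirmed in the usual way.

1. Grow fresh cultures of all four stocks and the vector strain in selective medium.
2. Prepare 1 mM esculin in 25 mM phosphate or citrate buffer, using pH 5 unless a better value is already established for the strain. Keep the solution low in calcium to avoid inhibition.
3. Take up each cell pellet in 200 µL and incubate with shaking at 30 °C for one hour.
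4. Harvest for five minutes at 1,300 × g, then wash with two 200 µL portions of buffer.
5. Record fluorescence using 367 nm excitation and 454 nm emission. Express it per OD600 and compare it with the identically treated vector.
6. Verify that uptake in the bright stocks falls more with 20 mM sucrose than with separate additions of glucose or sorbitol.

Because laboratories do not all obtain the same results from these conditions, check the separation on the instrument that the class will use. Any stock with repeatable, sucrose-sensitive uptake can be issued. If the fourth remains blank, replace it from a good stock or a fresh transformation.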